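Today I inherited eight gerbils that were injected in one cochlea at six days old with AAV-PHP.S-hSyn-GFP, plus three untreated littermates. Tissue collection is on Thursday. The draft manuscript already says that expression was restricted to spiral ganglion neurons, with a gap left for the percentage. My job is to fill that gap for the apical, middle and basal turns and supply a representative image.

The word "restricted" has nothing behind it except the promoter. With this capsid in pups, hSyn can drive expression in most inner hair cells too. If I cut the usual thin mid-modiolar series, each section will show just a few of them, and I could easily overlook it.

So the cutting plane matters most. After fixation and a week in EDTA, I will make 220 µm vibratome slices at right angles to the modiolus. That gives me an arc of hair cells beside their own neurons in each turn. I will label GFP, calretinin for hair cells and parvalbumin for neurons, then clear the slices for confocal imaging.

My cutoff for a positive hair cell will be the non-neural background mean plus two standard deviations. I need positive and total counts per 100 µm of row and per ganglion volume, with the littermates showing whether cells were lost.

The evidence on this is slim, so I won't assume a percentage. That sentence stays on hold until both populations are counted.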